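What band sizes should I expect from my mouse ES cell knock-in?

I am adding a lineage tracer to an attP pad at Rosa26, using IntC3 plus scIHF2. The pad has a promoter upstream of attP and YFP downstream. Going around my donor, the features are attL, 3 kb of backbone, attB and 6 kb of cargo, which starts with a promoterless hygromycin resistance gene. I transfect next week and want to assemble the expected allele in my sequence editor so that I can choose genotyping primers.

The natural first move is to split the donor at attB and paste it into attP, as phage biology suggests. With your donor, that may well give the wrong allele. IntC3 favors attL when both sites are available, and the backbone comes along.

Split it at attL instead. Your file should read promoter, attP, 3 kb backbone, unused attB, 6 kb cargo, attL, YFP. Choose one primer pair across the promoter/backbone boundary and another across cargo/YFP, and take the sizes from that file. A promoter-to-hygromycin product would be about 3 kb longer than the attB map predicts and could fail with a short extension time.

That spacing may also leave your resistance gene unexpressed, so consider giving it its own promoter before you transfect.

Make two more files, for whole-plasmid entry at attB and for a backbone-free circle, and screen their junctions simultaneously. The attL bias is known from limited work in human cells, so let sequencing of both junctions decide in yours. If you need attB entry, delete the donor's attL.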